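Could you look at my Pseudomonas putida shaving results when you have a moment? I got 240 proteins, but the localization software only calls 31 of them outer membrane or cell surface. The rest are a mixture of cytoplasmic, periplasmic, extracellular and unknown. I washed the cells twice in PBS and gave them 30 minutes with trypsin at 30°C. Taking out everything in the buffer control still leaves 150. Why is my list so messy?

Your list looks fairly normal for shaving. Getting 31 surface calls out of 240 is plausible, because slight lysis releases many abundant cytoplasmic proteins, while outer membrane proteins often resist trypsin. Some extracellular and unknown proteins may also be real hits, so check them with SignalP and UniProt.

Simple subtraction misses leakage caused by trypsin and discards real surface proteins that also shed. Instead, rank by shaved-to-control intensity across at least three cultures, making sure both supernatants receive the same overnight digestion. Trypsin may also increase release or recovery of soluble exported proteins such as FlgM, so list those as secreted even if they are absent from the control.

If ribosomal proteins and EF-Tu dominate or rise with trypsin, try 10 to 15 minutes on mid-log cells in PBS with 20% sucrose, then filter the supernatant and check the cells with propidium iodide. If they are low, carry on with the enriched candidates, confirming important ones by surface biotinylation.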